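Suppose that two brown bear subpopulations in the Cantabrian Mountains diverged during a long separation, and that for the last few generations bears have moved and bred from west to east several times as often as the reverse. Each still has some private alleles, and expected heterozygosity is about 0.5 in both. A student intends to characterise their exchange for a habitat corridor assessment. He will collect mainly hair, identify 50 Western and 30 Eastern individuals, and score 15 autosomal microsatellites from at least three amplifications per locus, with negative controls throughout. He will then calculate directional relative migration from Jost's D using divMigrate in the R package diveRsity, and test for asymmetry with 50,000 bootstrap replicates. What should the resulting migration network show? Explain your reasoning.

I start with what divMigrate compares. It builds a hypothetical migrant pool from the geometric means of allele frequencies, and treats the population closer to that pool as the stronger source. Eastward breeding makes western alleles shared, while distinctively eastern alleles stay rare or absent in the west and contribute little to the pool. The pool should therefore resemble the west.

Would the earlier drift cancel between them? Not necessarily, since a genetically depleted population can resemble the pool and pass for a source. But a reversal is most likely when one side remains much less diverse, and here heterozygosities are similar and both retain private alleles. I expect history to distort the size of the contrast more than its direction.

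Unequal sampling doesn't quite cancel either, because alleles missed in the east look private to the west. Still, 60 gene copies will detect an allele at 5% frequency about 95% of the time, and rarer ones carry little weight in Jost's D.

I therefore expect a stronger west-to-east arrow, scaled to 1, and a weaker return arrow, with bootstrap support if immigration has appreciably shifted eastern frequencies. After so few generations, their ratio should not be read as the ratio of bears crossing.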